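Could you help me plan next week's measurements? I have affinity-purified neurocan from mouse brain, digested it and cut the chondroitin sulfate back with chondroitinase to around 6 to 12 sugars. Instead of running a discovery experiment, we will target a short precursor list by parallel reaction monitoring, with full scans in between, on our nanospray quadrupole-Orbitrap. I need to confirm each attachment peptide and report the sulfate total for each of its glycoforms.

Keep the whole schedule in positive mode, and protect those full scans, because they supply your sulfate totals. You might expect to need a negative-ion target list too. Yet sulfate appears largely to survive soft ionization and is lost mainly on collision. Negative scans would consume cycle time while adding little peptide sequence.

1. Build neutral target masses as peptide + 993.2809 + 379.1115k + 79.9568s. Let k, the disaccharides beyond six sugars, range from 0 to 3, and let the sulfate count s range from 0 to k + 3. Convert these to protonated m/z values.

2. Begin near 1.8 kV, with full scans at 120,000 resolution.

3. Confirm each peptide by HCD, requiring three b/y ions, m/z 362.11 and the bare peptide or linker ladder. Check for phosphoxylose at peptide + 212.0086 Da.

4. Assign s from the intact monoisotopic mass, within 10 ppm. A sulfate-free fragment does not imply a sulfate-free parent.

Retention has been documented on just one setup, so test yours by superimposing MS1 traces for neighbouring sulfate counts. If lighter ones shadow heavier ones exactly, ease the source conditions and consider earlier totals minimums.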